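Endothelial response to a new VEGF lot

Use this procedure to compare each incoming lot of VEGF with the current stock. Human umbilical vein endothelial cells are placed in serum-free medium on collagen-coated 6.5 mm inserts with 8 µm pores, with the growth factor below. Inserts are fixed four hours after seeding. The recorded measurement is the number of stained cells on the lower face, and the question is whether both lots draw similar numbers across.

Membrane counts can miss cells that cross and later fall into the well. That matters mainly in assays lasting a day or longer, especially with serum in the upper chamber or treatments that loosen attachment, and those assays need lower-well counts too. This one ends at four hours and has no serum on top, so use the standard underside count.

1. Prepare triplicate lower wells with the new lot, the current lot at the same concentration, and medium alone. The medium-only wells show how many cells cross without an attractant.

2. Seed equal numbers of cells from one well-mixed suspension, because unequal loading would look like a difference in potency. Check for bubbles beneath the inserts, which block contact with the lower medium.

3. Incubate for four hours at 37 °C. Stop the inserts in the order they were seeded so that all have equal time.

4. Swab the upper faces gently but thoroughly. Cells left there would take up stain and could be mistaken for migrants.

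5. Fix the membranes, stain with crystal violet, and rinse. Handle all inserts alike so that cells are equally easy to recognize in every group.

6. Code the inserts and count five fields at preset positions, using one magnification. Coding and fixed positions keep the counter from favoring crowded areas.

7. Average the fields to give one value per insert, since they all sample the same membrane. If a total is needed, multiply that mean by 0.33 cm² divided by the field area in cm².

8. Confirm that the current lot clearly exceeds medium alone, because unresponsive cells cannot distinguish good lots from poor ones. Subtract the medium-only mean from both lots and compare their responses.

9. Repeat with a separate cell preparation to check reproducibility, then record the new lot's response as a percentage of the current lot's.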